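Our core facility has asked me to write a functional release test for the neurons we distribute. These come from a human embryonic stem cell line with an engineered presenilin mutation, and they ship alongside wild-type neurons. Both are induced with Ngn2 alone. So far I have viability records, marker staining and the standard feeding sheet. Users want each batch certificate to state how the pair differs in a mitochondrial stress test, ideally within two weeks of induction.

I should specify B-27 minus antioxidants for both genotypes from day 5, and hold the certificate until day 20. If I simply copy our feeding sheet, the antioxidants in complete B-27 will probably shelter the mutant cells, and I could reject a useful batch for having no phenotype.

The two-week target is doubtful even after that change. Ngn2 alone may need twenty days to reveal lost spare capacity. Getting an answer by day 12 would probably mean adding miR-9/9* and miR-124, on a construct lacking Bcl-xL. For now I'll test at both ages and mark an early negative as pending.

The certificate will list FCCP-stimulated respiration over basal respiration, each corrected for the rate left after rotenone and antimycin A. Nuclear counts and maturation markers go beside it, and I'll label any shortfall as vulnerability under reduced antioxidant support.

I can't set a pass mark yet. Support for this approach is limited, and other groups report mixed outcomes. First I'll split trial batches between the two supplements to see whether our pair separates, and by how much.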